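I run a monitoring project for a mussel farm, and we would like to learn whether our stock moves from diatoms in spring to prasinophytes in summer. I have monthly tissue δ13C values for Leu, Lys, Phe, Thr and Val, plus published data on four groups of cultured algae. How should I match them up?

Algae leave carbon isotope patterns in the essential amino acids they make, and mussels inherit these largely unchanged. Telling diatoms from prasinophytes appears to hinge on isoleucine, which you lack, while lysine is dispensable. Matching your five could therefore hide the seasonal shift.

That evidence comes from one library, so test yours. Run discriminant analysis on the cultures with and without isoleucine, subtracting each sample's panel mean each time, and compare cross-validated confusion between those two groups. If they merge, measure isoleucine in your mussels before naming either source.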